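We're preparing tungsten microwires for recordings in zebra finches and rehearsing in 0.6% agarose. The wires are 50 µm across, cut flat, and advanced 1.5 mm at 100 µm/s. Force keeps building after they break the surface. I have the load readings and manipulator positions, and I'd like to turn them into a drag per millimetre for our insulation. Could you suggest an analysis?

Please find out what the gel is doing before calling that number drag. Flat ends can drive cone-shaped fractures and pack material in front of them. Force then builds at least tens of times faster than with a thin point, which slices a straight path under an almost steady load. You could end up blaming the insulation for the cut end.

First, make the fractures visible. Use 2 mg/mL DiI in ethanol and record video, allowing seconds for staining to catch up. Look for branching cones, and see whether true penetration falls well behind manipulator travel.

Second, measure the force during retraction. If it is substantial, rubbing or sticking probably contributes too.

Third, repeat with lubricated wires and, if available, sharpened ones, all at the same speed and all on video. Lubricant can lower the peak severalfold, but credit that to friction only if the fracture pattern stays the same.

The evidence for tungsten is preliminary and laboratories disagree, so let these controls settle it for your wires. Living finch brain may fracture differently.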